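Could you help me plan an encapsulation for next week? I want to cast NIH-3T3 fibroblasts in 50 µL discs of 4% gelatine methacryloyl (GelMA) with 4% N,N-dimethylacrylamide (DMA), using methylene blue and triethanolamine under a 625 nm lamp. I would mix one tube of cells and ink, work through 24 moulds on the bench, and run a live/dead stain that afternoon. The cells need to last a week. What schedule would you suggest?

The most useful change is to cure at 4 °C. With your recipe, a bench cure leaves roughly half the day-two viability of a cold one. DMA kills these fibroblasts, and it does less harm in the cold, possibly because they take it up more slowly.

1. Reduce the DMA. A workable recipe is 4% GelMA with 2% DMA.

2. Make a disc without cells, cure it at 4 °C for about ten minutes at 625 nm, and confirm that it survives an hour at 37 °C. Cold slows the reaction and also sets GelMA physically, so a disc can look solid without being cured. If it melts, lengthen the exposure and repeat.

3. Chill the moulds and wash medium, and position the lamp before adding any cells.

4. Mix only as much as you can cast and illuminate promptly. An ice bucket will not make one large tube safe: half an hour on ice in 4% DMA ink, followed by a bench cure, costs nearly half the survival.

5. Cure at 4 °C with the exposure you confirmed. Give every batch the same chilling time, since chilling before curing stiffens some GelMA formulations, and measure stiffness on spare discs alongside room-temperature controls.

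6. Wash each disc in 3 mL of medium for ten minutes at 4 °C, then warm it in fresh medium. Most of the DMA is still unreacted when the gel sets, so a cold wash is a cheap precaution, although its own benefit is unproven.

7. Move your staining to days one and seven, because counting straight after casting misses delayed death. Expect about two-thirds of the cells to be alive on day one, with recovery within the week. Cast enough discs for both dates, and keep culturing through that early dip.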